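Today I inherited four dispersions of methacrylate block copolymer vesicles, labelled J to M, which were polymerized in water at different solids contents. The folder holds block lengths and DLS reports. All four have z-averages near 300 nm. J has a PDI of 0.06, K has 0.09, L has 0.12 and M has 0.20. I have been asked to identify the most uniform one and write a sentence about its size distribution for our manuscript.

A rushed sentence would call J narrow, with a width of √0.06 ≈ 24%, and neither claim would be supported. PDI reflects a slight bend in an intensity-weighted correlation decay. J could hide many small particles, while a few aggregates could be inflating L's value. Their true order might be reversed, however repeatable the readings. M is probably broad, but I need TEM and a radius spread from small-angle X-ray scattering (SAXS) before choosing.

1. I will image every candidate by TEM, looking for mixed shapes and a wide size range. Small spheres scatter too weakly for a good SAXS fit to rule them out.

2. I will record SAXS at about 1% w/w. With a mid-membrane radius R around 140 nm, I need to get below q ≈ π/R, or about 0.02 nm⁻¹. Repeated fringes would indicate narrowness. The minimum near 2π/T belongs to the membrane thickness T, so I must keep it separate.

3. I will fit a vesicle model with separate Gaussians for R and T, fixing the stabilizer's radius of gyration at Rg = √(contour length × Kuhn length/6). Smearing mimics breadth, so I will model it or drop affected points near the beamstop. Aggregated or multilamellar vesicles would require another model.

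4. I will rank by σR/R, the radius standard deviation over the mean. This is the manuscript's number. Around 15% is relatively narrow and around 30% is broad, though these guides rest on limited evidence and I should check them against my images.

5. I will compare 2(R + T/2 + 2Rg) with the z-average. DLS may read higher for large, broad vesicles, and agreement confirms only size.

If SAXS is unavailable, I will measure several hundred vesicles per batch, preferably by cryo-TEM because drying deforms them. For now, my draft will list z-averages and PDIs and say that uniformity and ranking are not yet established.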